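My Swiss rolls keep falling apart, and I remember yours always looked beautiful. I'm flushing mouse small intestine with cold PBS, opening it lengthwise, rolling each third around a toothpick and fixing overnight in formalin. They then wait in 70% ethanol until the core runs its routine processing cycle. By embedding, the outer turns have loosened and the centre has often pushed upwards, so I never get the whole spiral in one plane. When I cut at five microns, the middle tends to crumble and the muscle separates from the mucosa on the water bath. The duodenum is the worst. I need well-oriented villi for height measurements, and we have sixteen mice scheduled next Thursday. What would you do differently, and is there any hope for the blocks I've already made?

I would firm up the tissue before rolling and pin the roll before fixing. Yours are probably shifting because they are unsupported, while the tight centres fix and infiltrate poorly.

1. Work one mouse at a time, duodenum first, since it deteriorates fastest. Flush with modified Bouin's (50% ethanol and 5% acetic acid in water), which stiffens it quickly. Trim the mesentery, open it and rinse in PBS.
2. Roll gently with the mucosa facing inwards and the edges aligned, without stretching. Halve bulky segments.
3. Slide the roll off, secure it with a fine pin and lay it flat in a deep cassette. Fix for 24 hours in 20 volumes of formalin.
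4. If it still loosens, surround it with 2% agar. Ask the core for a longer cycle, and remove the pin at embedding.
5. Cut well-chilled blocks and float briefly at about 40°C, since overspreading separates the layers.

Try this on spare tissue before Thursday, including any planned immunostains.

Your existing blocks are worth saving. Melt and re-embed them, pressing the spiral flat with a warm tamper. Soft or greasy centres need reprocessing, whereas hard, brittle ones often cut after 15 minutes face down on wet ice. You can manage without a whole spiral if you have 10 to 20 complete villi with adjoining crypts per region.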